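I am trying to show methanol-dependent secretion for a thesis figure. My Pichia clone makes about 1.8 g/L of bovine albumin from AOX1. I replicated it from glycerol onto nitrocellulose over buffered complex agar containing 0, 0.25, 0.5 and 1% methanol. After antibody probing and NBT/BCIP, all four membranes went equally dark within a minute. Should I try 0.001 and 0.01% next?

Lower doses will not help, because your zero plate is already fully dark. That can happen with a strong secretor even when regulation is normal. Probably AOX1 partly derepresses off glycerol, and the albumin that builds up saturates the stain. The evidence is slight, so check it in your clone.

Make the figure from liquid cultures grown with and without methanol. Match their densities, dilute the supernatants serially, and run Westerns. Compare bands only where dilution weakens them, since those reflect the amount of albumin.

For a plate image, repeat with an empty-vector strain as the negative control and add a weak secretor. Use 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1%, housing the zero plates separately to exclude vapor. Rinse off all cells and develop the membranes for equal times. Expect the weak strain to appear at roughly 0.05–0.2% while yours stays dark. If the empty-vector strain also colors, investigate cellular phosphatase or nonspecific antibody binding before interpreting anything else.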